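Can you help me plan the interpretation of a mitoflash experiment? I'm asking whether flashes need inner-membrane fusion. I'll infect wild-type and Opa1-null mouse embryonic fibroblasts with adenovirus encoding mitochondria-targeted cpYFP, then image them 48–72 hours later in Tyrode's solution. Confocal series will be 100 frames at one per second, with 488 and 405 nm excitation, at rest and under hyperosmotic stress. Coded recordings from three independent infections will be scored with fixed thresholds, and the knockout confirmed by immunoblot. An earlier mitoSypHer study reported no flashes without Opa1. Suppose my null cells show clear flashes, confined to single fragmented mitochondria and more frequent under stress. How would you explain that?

Opa1 is required for inner-membrane fusion, so confirmed null cells test your question directly. The main thing to weigh is whether small, fragmented mitochondria could mimic flashes by drifting through the focal plane, especially as hyperosmotic medium shrinks the cells. Movement would change the 488 and 405 nm signals together, whereas a flash raises the 488 signal with little change or a fall at 405. Your two channels separate these, so clear ratio transients are not explained by movement.

The earlier negative result does not overturn that. Both cpYFP and mitoSypHer respond strongly to matrix alkalinisation, so I would not explain the difference by claiming that your probe detects a separate superoxide event. A flash in a connected network lights up a large area, while one in a tiny fragment covers few pixels and is easier to miss. Probe brightness, sampling, thresholds, resting matrix pH or the respiratory state of the cell line could each account for the disagreement, although your data would not identify which.

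The pattern itself makes sense. A fragment with a working respiratory chain can briefly depolarise, increase proton pumping and alkalinise its matrix. Without matrix continuity, the event stays in that fragment, and the rise under stress shows that triggering remains responsive.

Your result would mean that individual mitochondria can flash without Opa1 or inner-membrane fusion, with fusion influencing how far each flash spreads.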